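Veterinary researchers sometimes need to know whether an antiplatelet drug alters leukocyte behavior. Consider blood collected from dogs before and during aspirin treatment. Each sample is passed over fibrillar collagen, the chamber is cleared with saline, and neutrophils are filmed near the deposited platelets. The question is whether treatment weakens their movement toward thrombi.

Neutrophils crawl upstream around thrombi while flowing blood sustains thrombus growth. Clearing the chamber slows them and removes this orientation, so untreated samples can look inhibited and conceal a drug effect.

Maintain hirudinated whole blood at a wall shear of 100 s⁻¹ through ten minutes of deposition and twenty of filming, with dyes added beforehand and no pauses. Compare the share of crawling steps pointing upstream, since aspirin can remove direction without altering speed. This guidance rests on limited human evidence, so first verify that untreated canine cells orient during perfusion.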